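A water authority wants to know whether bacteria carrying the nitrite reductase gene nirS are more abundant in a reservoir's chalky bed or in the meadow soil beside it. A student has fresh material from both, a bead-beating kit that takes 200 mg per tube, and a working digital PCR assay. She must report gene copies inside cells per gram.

**1. What could distort the comparison if she loads samples directly?**

Even normal loads of solids can cost more DNA than their attached cells supply, possibly through adsorption or shielding. Returning solids to separated cells can help in soil yet push sediment recovery below 1%, creating a false habitat difference.

**2. How should she extract the sediment?**

She should gently wash 200 mg in 800 µL of 0.12 M sodium phosphate (pH 8) with 50 mg acid-washed polyvinylpolypyrrolidone, then spin at 500×g for 10 minutes. After two further 400 µL washes, she spins the pooled supernatants at 10,000×g for 30 minutes and bead-beats only that pellet. All spins are at 4 °C.

**3. What must she check before comparing habitats?**

Laboratories disagree, so each material needs replicates spiked with about 10^7 each of distinguishable gram-positive and gram-negative cells. After 15 minutes, she separates them and extracts pellet, solids and both together, using identical buffers. Percent recovery is 100 × copies/µL × elution volume ÷ copies added. Wherever combining lowers recovery, solids stay out. Native 16S yields need checking too, because spikes probably detach more easily.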